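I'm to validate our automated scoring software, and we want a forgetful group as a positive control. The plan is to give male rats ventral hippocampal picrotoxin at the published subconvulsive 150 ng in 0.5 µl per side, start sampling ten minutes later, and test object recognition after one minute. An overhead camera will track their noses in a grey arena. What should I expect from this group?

A positive control has to fail for the stated reason, and this one relies on a treatment that borders on disturbing the whole animal. A dose described as just short of trouble in one setting may cross the line in another. When the measure depends on spontaneous behaviour, that disturbance gets folded into the score.

Our drug will be acting while the rats are supposed to be learning the objects. I might well get weaker novelty preference, but it could overstate forgetting by an unknown amount, and I'd be certifying the software against a mislabelled standard.

So I should be prepared for wet dog shakes in most rats, an occasional full seizure, and less sample exploration, possibly through hyperactivity. This can happen without shock or water restriction, and at 100 ng too. These would be leading explanations for a deficit, though not proven causes. Not every lab sees them, so I'll pilot here first and reduce the dose if they appear.

I'll watch each rat from infusion onwards, logging shakes, facial twitching, wild running, clonic movements and loss of posture. I'll compare sampling and line crossings with saline, and exclude convulsions or exploration under five seconds in either phase. I'll also try dorsal muscimol as an alternative control, since it can impair performance even at one minute. If signs or reduced sampling persist, the picrotoxin group gets labelled "impaired novelty preference", with those confounds named.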